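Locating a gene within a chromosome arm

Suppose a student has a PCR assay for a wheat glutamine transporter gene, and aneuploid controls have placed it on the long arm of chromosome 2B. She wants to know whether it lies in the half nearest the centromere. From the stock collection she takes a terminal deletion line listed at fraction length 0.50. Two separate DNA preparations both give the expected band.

The band shows only that the sequence survives somewhere in this line. A broken chromosome can carry a reattached distal fragment invisible to banding, and every DNA preparation will contain it. She should also test at least two independent lines broken farther out, one just beyond 0.50. The gene is proximal only if all are positive. If lines keeping more of the arm reproducibly lack it, she should suspect a fragment and place the gene using those lines. Where marker patterns across the panel contradict published fraction lengths, the patterns take precedence.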